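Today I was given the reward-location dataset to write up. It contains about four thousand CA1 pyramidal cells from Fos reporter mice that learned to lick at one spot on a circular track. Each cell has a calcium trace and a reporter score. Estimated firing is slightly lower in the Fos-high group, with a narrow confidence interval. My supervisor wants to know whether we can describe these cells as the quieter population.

The usual approach is to process every cell alike and call the output firing, but that presumes equal fluorescence per spike. In slice recordings, an action potential yields a smaller transient in a Fos-induced CA1 cell than in a non-induced one, with little difference in time course or intrinsic electrical behaviour. We are probably undercounting the very cells we want to call quiet, and four thousand cells only make a biased estimate more precise.

Even a tie would have suggested more firing, or a changed pattern, in the Fos-high group. Our small deficit could reflect fewer, equal or more spikes, so for now I will call it ambiguous.

The effect is thinly documented and unconfirmed during behaviour, so I want our own measurement. I will patch and image neighbouring cells of both kinds with our indicator, evoke set numbers of spikes including bursts, and find g, the high-to-low ratio of integrated ΔF/F per spike. If scaling is close to linear, I will divide the track's high-to-low ratio of integrated ΔF/F per second by g and propagate the errors across mice. "Quieter" is justified only if the result stays convincingly below one.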